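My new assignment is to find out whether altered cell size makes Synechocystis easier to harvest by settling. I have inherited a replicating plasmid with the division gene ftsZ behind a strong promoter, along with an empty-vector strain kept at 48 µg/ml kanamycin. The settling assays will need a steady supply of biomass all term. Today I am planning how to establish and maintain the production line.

Division depends on having the right amount of FtsZ, so I cannot assume the vector strain's dose carries over. More antibiotic may select for more plasmid copies and an intolerable amount of protein. I should be prepared to end up around ten times lower. That estimate is borrowed from BolA in another cyanobacterium, so I need my own threshold.

I will recover transformants on plates that include weak selection and begin liquid growth at 48/15, or 3.2 µg/ml. Beside that go flasks at 48, 24, 12, 6, 3 and 1.5 µg/ml, each paired with untransformed cells.

The deciding evidence is survival through several rounds of subculture. Choosing after round one could leave me about fourfold too high and cost me the line midterm. Each round, I will spin down a sample and check for blue supernatant from burst cells.

My working dose must avoid lysis and preserve the plasmid. If it also lets untransformed cells grow, I will restart often from early stocks and monitor by PCR. Finally, I will blot for FtsZ and compare settling with both strains at that dose.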